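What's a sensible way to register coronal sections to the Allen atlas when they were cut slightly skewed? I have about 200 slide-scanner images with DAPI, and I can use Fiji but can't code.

Use ABBA (Aligning Big Brains and Atlases), a free Fiji plugin that works with QuPath and needs no coding. It tilts the atlas to match your cutting angle, which is what skewed sections need.

Make one QuPath project per brain, import the scanner files, and check the pixel size. Open the project in ABBA, put the sections in order, correct any flips, and set their spacing. Run DeepSlice from within ABBA for initial positions and angles, then check these against landmarks such as the anterior commissure and hippocampus. Use one pair of tilt angles per brain, since its sections share a cutting plane.

Next, register DAPI to the atlas Nissl channel with an Elastix affine step followed by a spline step. Review every section, fix torn or distorted ones with BigWarp, and export the regions to QuPath for counting. Get the angle right before warping, because a spline can make the wrong plane look convincing.

Take one brain all the way through first, using the ABBA installer if you're on Windows, as it handles most dependencies. If installation defeats you, QuickNII followed by VisuAlign also corrects skew without code, though you'll need to export downsampled images.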